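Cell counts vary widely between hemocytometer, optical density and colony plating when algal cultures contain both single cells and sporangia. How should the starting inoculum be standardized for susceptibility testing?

Standardize on hemocytometer counts, scoring each single cell or intact sporangium as one unit, and verify by plating. A sporangium scatters more light and holds several cells but forms one colony, so the methods will never agree exactly.

Reduce the mixture by harvesting at a fixed culture age, typically 48 hours for Prototheca. Vortex well, then let large clumps settle for a few minutes. Count at least 200 units and record the percentage of sporangia. If that varies widely, try a 10 to 20 µm mesh, chosen to pass single cells.

For Prototheca, yeast microdilution methods are usually adapted, with about 0.5 to 2.5 × 10³ CFU/mL for CLSI or 0.5 to 2.5 × 10⁵ for EUCAST. Stick to one, and use optical density only after calibrating it for each strain.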